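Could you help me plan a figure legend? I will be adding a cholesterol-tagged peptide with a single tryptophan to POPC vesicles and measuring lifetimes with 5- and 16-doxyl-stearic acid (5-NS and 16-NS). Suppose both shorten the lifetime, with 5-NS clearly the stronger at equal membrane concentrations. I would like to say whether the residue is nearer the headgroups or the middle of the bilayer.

Use the ordinary comparison. Lipid-anchored peptides cause trouble when 16-NS quenches and 5-NS does nothing, because a tryptophan that is partly exposed to water can then look deeply buried. In your case both probes quench and the shallow one dominates, so that problem does not arise.

For each probe, plot the unquenched lifetime divided by the quenched lifetime against the probe's concentration in the membrane. Show the two slopes together, and state in the legend that the steeper 5-NS slope places the tryptophan nearer the headgroups.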